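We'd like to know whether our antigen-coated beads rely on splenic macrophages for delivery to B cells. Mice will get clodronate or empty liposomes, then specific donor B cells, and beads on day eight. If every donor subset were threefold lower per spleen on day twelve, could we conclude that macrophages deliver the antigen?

You'd be inferring one route from one drug's net effect, and drugs can reach a readout by side routes. A chloride channel blocker can even increase a neuron's chloride, probably by depolarizing it so that chloride enters elsewhere.

The side route here is an unexplained loss of splenic B cells generally, which clodronate can cause even at day twelve. A pool one third the usual size could give your result with delivery untouched.

Evidence from different labs is mixed, so count total B cells in your mice and report them separately. Divide each donor subset by that spleen's B cell total, confirming in unimmunized recipients that donors scale with the pool. If the threefold gap vanishes, you have no evidence that delivery specifically requires macrophages.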